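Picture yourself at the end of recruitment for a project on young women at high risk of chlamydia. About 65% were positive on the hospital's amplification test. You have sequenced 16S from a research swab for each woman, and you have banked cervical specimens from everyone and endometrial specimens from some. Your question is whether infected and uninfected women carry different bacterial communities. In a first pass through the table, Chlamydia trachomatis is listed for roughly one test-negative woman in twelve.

The usual move is to call those reads contamination, since the hospital's test needs far fewer organisms than sequencing does. The flaw is that a detection limit describes only what gets into the tube. Another swab, another site or a light infection could produce a miss, and trusting the label then puts infected women among your controls.

First, work out how many misses to expect. The infected fraction of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], where p is prevalence, Se is clinical sensitivity and Sp is specificity. At 65% prevalence, 95% sensitivity and near-perfect specificity, that is about one in twelve, enough to explain your table. At 5% prevalence, it would be about three per thousand. Try several sensitivities.

Second, search every library for chlamydial variants before settling the groups. Make sure your database can assign them, because vagina-specific references may not.

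Third, and most important, go back to the freezer. For each test-negative woman with reads, separately extract her cervical specimen and any endometrial specimen, and run pathogen-specific qPCR in replicate. Include blanks and women negative by both methods. If those women come up positive similarly often, your confirmation is in doubt.

Fourth, reclassify confirmed women as infected, keeping the old labels for a sensitivity analysis. Decide endometrial status separately. Where it is unresolved, keep the woman in your main comparison but omit her from analyses of upper-tract spread.

Fifth, never reverse a positive diagnosis for lack of reads. Sequencing can miss a third or more of chlamydial infections.

Sixth, check that reads rise with qPCR burden among infected women. Expect only moderate agreement.

In a cohort like this, most discordant cases should confirm, but the evidence is sparse and may not carry over to other pathogens. Nor does DNA prove that organisms are alive. Contamination remains a leading suspect when prevalence is low, blanks carry comparable reads, or reads follow high-burden neighbors.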